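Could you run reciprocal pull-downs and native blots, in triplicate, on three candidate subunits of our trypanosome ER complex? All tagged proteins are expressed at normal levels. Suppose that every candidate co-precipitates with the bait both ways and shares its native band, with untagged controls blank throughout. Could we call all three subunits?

Overexpression artefacts would be the usual concern, but your levels are normal. A two-way test also resembles those strict filters that lose real cases, as when mass spectrometry software deletes a compound's faint ions. Genuine subunits can fail a reverse pull-down, or lose their native band to detergent. Labs' experiences vary, so rejected candidates need checking on native gels with less detergent.

That error requires a rejection, however, and your supposed result contains none. Successful reciprocal recovery is valid support, co-migration supplies the leading evidence, and the blank controls exclude an anti-HA band posing as a complex.

So yes, you could report all three as subunits by the usual criteria. We'll run the samples as requested.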